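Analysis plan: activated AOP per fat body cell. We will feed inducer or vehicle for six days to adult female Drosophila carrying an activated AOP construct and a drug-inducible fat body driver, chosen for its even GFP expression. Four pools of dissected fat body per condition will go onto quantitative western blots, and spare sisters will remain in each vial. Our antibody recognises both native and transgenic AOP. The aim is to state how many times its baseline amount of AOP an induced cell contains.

A blot averages over cells, and in this tissue the cells can differ greatly. A driver that expresses GFP throughout adult female fat body produces strong nuclear accumulation of activated AOP in only about a quarter of cells, even with strong bulk induction. Our per-cell estimate will therefore depend chiefly on staining AOP itself.

1. We will immunostain several induced and several vehicle-fed sisters, collected alongside the blot samples and imaged at identical settings.
2. We will locate every nucleus with DAPI, so that faint cells are counted, and measure AOP in each.
3. We will compare the two intensity distributions. If the cells shift together, the normalised blot ratio, B, will serve as the per-cell estimate.
4. Otherwise, we will score the responding fraction, f, against a threshold drawn from the controls, and repeat the count with stricter and looser thresholds.
5. We will measure responders' whole-cell intensity relative to control cells, since nuclear signal need not track total protein.
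6. If cell sizes and baselines are similar, we will try R = [B − (1 − f)r]/f, where R and r are the fold levels in responders and in the remaining cells. If the remainder stay at baseline, R = 1 + (B − 1)/f. Supposing B = 4 and f = 0.25, R would be 13.
7. We will retain R only if it agrees with the whole-cell intensities. Missed induction in faint cells would inflate it, while unresponsive tissue in the dissection would lower it.

If the variation arises after the driver has acted, as is likely, further GFP imaging will not reveal it, so microscope time will go to AOP. Unless that stain shows a shared shift, we will report B as a tissue average, together with f and the intensity distributions.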